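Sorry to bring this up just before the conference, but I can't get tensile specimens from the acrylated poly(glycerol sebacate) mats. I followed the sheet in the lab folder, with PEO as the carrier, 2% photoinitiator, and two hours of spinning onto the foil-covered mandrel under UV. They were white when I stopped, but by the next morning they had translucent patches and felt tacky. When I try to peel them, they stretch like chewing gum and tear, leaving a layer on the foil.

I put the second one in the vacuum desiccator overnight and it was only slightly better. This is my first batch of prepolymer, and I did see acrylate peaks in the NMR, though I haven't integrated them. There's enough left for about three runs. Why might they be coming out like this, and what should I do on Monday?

They sound undercured, so the prepolymer flows overnight. Oxygen inhibition is likeliest, followed by low acrylation or a weak or mismatched lamp. Drying barely helped, so solvent is secondary. On Monday, test before spinning.

1. Integrate the NMR against the sheet's target. Below roughly 15 to 20% acrylation, I'd reacrylate.
2. Check the lamp's output and that its wavelength suits your initiator.
3. Expose two thin, dried smears, one in air and one under nitrogen. If only the nitrogen one becomes insoluble in ethanol, it's oxygen. If neither does, try fresh initiator and another lamp, then suspect the batch.
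4. Once a smear cures, spin onto nonstick foil and immediately postcure under nitrogen for 10 to 20 minutes before drying.

Postcuring may also rescue your existing mats, though fused patches won't give representative tensile data.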